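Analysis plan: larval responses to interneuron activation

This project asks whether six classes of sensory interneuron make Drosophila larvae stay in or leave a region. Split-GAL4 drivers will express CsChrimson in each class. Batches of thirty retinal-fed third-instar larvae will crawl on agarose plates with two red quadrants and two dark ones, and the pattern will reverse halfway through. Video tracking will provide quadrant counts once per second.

The reference for every class will be larvae from the empty split-GAL4 stock crossed to the same effector. They will share food, age and light settings with the test larvae and be interleaved in every session. In adults, this genotype can approach red light when empty conventional GAL4 does not. Support for that is limited and may not extend to larvae, so we will assume neither its sign nor its size. Any light preference would survive pattern reversal and bias a test against zero. With an attracted baseline, an evenly distributed line could be avoiding stimulation.

Each plate will contribute one index, (lit − dark) / total larvae, averaged over prespecified windows ending each half. The effect will be the line mean minus the control mean, with standard error √(s₁²/n₁ + s₂²/n₂), calculated from between-plate standard deviations and plate counts. Welch tests with Holm correction will identify relative approach or avoidance. We will call an effect negligible only if its confidence interval lies within ±0.1. Sessions lacking controls will be reported descriptively.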